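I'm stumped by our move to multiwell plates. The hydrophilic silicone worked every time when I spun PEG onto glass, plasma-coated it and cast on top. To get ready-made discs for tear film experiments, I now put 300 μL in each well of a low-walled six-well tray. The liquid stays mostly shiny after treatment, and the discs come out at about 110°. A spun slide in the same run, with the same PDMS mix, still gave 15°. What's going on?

The PEG is most likely too deep now. In a standard 35 mm well, 300 μL is about 0.3 mm deep, compared with a few micrometres on a spun slide. You want no more than about 20 to 30 μm. The skin wrinkles as it forms and probably needs its troughs to rest on the floor, so over deep liquid it fails to close or breaks under the PDMS. The shine fits this, and 110° is simply bare PDMS. Your good slide clears the plasma recipe and the silicone mix.

The tray could also contribute, so I would separate the possibilities in one run:

1. To test depth, put a 0.3 mm layer on flat glass beside your usual spun slide. If only the spun one forms a skin, you need thinner PEG.
2. To test the tray, place a spun coverslip inside a well. If it fails, the walls or plastic base are reducing deposition, so coat outside the tray.
3. To test for moisture, add an equally deep layer of PEG dried under vacuum at about 60 °C for a few hours. If that rescues it, escaping water was disrupting the film, though drying alone is unlikely to be enough at this depth.

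For ready-made discs, I would spin PEG onto 25 or 30 mm round coverslips, coat them as usual, and then cast inside a PTFE ring resting on each one. This keeps the process you know works. Alternatively, cast one sheet on coated glass and punch out discs with the coated face up, which is easier for large numbers but may crack the film at the rims.

If you want to stay with the wells, plasma-clean them so that the PEG wets, then spread about 20 μL of PEG in each, diluted in ethanol, and dry thoroughly. Or flood them and drain the tray inverted at a tilt under vacuum, starting with an hour. Weigh it empty and after draining, aiming for about 20 to 30 mg per well. Cast only on a closed, matt skin, and expect a poorer rim where liquid collects against the wall.

Before the tear film work, soak the discs in several changes of water and recheck the angle, because residual PEG can alter both wetting and break-up time.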